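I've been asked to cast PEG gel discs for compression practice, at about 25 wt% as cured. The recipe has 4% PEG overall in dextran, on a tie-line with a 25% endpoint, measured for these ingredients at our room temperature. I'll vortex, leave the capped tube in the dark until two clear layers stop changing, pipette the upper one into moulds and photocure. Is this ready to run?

I'm taking a concentration from an equilibrium diagram and applying it to something I've shaken. That can mislead when a material sets before it has recovered from mixing. PEG-dextran microgels cured straight off the vortex follow overall PEG rather than the endpoint, probably because the phases are still partly blended.

For that to happen here, the blending would have to survive until the lamp comes on. But my layers will have finished separating, which is the very condition the tie-line describes. I then remove the upper layer and cure it alone, so nothing can mix back in.

The endpoint is the right number, and the discs should be about 25% PEG as cast. I'll run the plan as written: settle, draw off the top layer, fill the moulds and cure.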